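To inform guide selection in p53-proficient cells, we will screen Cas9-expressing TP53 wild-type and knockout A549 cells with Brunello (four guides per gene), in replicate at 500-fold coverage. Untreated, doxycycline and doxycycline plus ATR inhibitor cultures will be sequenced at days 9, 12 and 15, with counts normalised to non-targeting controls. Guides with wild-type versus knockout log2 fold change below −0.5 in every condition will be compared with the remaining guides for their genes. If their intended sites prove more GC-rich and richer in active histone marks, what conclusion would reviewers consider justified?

I start with what the comparison isolates. A guide that is depleted more in wild-type than in knockout cells carries a p53-dependent cost. Normalising to non-targeting controls leaves the general cost of cutting in that number, but comparing guides within a gene largely cancels both that cost and the effect of losing the gene. Requiring depletion in every condition also argues against an effect peculiar to ATR inhibition.

Could the toxic guides simply be cutting elsewhere? GC-rich spacers can tolerate mismatches better, and extra breaks would activate p53, so I expect some such cases. To overturn the result, though, they would have to make up much of the toxic set and account for the chromatin association too. Brunello was designed to limit off-target activity, and even a single on-target break can provoke a p53 response. Promiscuity also offers no strong reason why a guide's intended site should carry more active marks than other sites in the same gene. I would expect it to be a minority contribution, and repeating the comparison without guides that have poor specificity scores would show its size.

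I also wonder about cutting efficiency, since GC content and accessible chromatin can both help Cas9. Better cutting could mean more damage signalling, or more complete knockout of a gene whose loss activates p53. Such genes are a limited subset and are unlikely to drive a library-wide pattern. More frequent cutting could well contribute, but that would be one route by which the target site influences toxicity, so it limits the mechanistic claim while leaving the association intact.

I would expect reviewers to accept that p53-dependent guide toxicity varies among target sites in A549 and is associated with higher GC content and active chromatin. Those features are reasonable criteria for choosing among otherwise efficient, specific guides in p53-proficient cells. The data would not establish that the histone marks themselves cause toxicity, or that the effect is equally large in other lines.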